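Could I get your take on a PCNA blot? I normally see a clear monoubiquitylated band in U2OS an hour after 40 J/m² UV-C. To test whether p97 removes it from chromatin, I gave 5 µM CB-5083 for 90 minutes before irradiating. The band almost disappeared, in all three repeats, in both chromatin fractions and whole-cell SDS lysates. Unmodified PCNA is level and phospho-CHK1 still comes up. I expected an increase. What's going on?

You have most likely run the nucleus short of free ubiquitin. Blocking p97 traps ubiquitin in conjugates, so after 90 minutes RAD18 may have little left to put on PCNA. That can outweigh any gain from blocking removal. It does not happen with every substrate or cell type, so check it in your cells. Loss in whole-cell SDS lysates argues against redistribution or a fractionation artefact.

A second possibility is that fewer active forks encounter lesions. Phospho-CHK1 makes that less likely, but does not exclude it.

I would do the following:

1. Reprobe your lysates for ubiquityl-H2B (K120) or H2A (K119), and run a high-percentage gel for free ubiquitin. Falling histone marks with rising conjugates support depletion, and the histones are often the more sensitive readout.
2. Include 10 µM MG132 for 90 minutes before UV. It drains the pool without inhibiting p97, so it should reproduce the loss. Rescue by ubiquitin overexpression would strengthen the case.
3. Pulse with EdU just before irradiation to check that replication is comparable.
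4. To test removal, irradiate first, wait an hour, then add CB-5083 and collect chromatin at 0, 15, 30 and 60 minutes. Include 1 µM TAK-243 with and without CB-5083 to block new ubiquitylation and compare decay directly.

Slower decay with CB-5083 would support your idea. If USP1 strips the band too quickly to tell, add ML323 to both arms. Your current result does not yet tell you whether p97 extracts PCNA.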